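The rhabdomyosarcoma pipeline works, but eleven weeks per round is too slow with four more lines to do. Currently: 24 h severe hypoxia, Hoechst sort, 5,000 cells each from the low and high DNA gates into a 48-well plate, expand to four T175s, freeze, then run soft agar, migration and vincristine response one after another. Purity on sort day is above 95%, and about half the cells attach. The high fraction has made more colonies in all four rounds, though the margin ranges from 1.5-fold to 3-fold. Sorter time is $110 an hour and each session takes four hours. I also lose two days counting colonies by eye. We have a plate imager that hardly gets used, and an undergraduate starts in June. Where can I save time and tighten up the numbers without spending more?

Your biggest saving is to run the three assays in parallel and expand less. One or two T175s should cover them all, plus frozen stocks. Collecting 20,000 to 50,000 cells per gate into larger wells, if yield allows, removes another two or three doublings. Collagen coating and conditioned medium may improve attachment.

Stagger the remaining lines in pairs, two weeks apart. Arrive with cells stained, filtered and gate templates ready, and try fitting two lines into each $440 session, since setup often takes much of the booking.

Move colony counting to the imager. Stain with nitroblue tetrazolium, capture several focal planes if possible, and use a Fiji macro with a fixed size cutoff, validated against a dozen hand-counted wells. It can probably read migration and 96-well vincristine plates too. Your undergraduate could take on that validation, then the imaging, using coded plates.

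Four rounds in the same direction is encouraging, and a spread of 1.5-fold to 3-fold is ordinary for soft agar. To narrow it, fix the serum lot, harvest confluence and doublings since sorting, and include never-hypoxic, passage-matched parental cells as the reference each time. Analyze log ratios with each sort as one replicate.

Also check DNA content in both fractions on assay day. Cells sorted as diploid after severe hypoxia can develop enlarged, tetraploid-like nuclei over later passages in normal oxygen. Your lines may not do this, but it could shrink your margin by a different amount each round. Tracking nuclear area against the parental cells on the imager is a cheap early warning. Run the shortened workflow once on your current line, as earlier testing may change the effect size.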